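A detector responds to one feature of its target, so a target that changes can seem to vanish. Strip a protein's sugars with the enzyme PNGase F, and an antibody that binds across a sugar attachment site may give a blank lane, possibly because the enzyme also alters an amino acid there. A general protein stain shows that the protein is still present. Any treatment might be mistaken for removal in this way.

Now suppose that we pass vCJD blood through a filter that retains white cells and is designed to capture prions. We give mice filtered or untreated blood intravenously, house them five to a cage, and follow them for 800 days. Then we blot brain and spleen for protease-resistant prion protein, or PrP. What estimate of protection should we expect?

Again, a treatment stands before a narrow detector, with the filter in the enzyme's place. It need not alter any molecule, however. Atypical disease is relatively commoner with plasma or soluble infectivity, so removing cells may change which illness appears. Some mice have deposits seen only by spinal cord immunohistochemistry, even as healthy aged survivors. Others have transmissible disease without detectable abnormal PrP. Our estimate could well be too high.

We therefore immunostain three levels of cord, along with brain and spleen, in every animal. Our counterpart of the general stain is to record weakness and score tissue lesions blind against aged uninfected controls. Calculate one minus the ratio of filtered to unfiltered attack rates for blot-positive mice, then add those with deposits, and finally add suspected cases with signs or lesions alone.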